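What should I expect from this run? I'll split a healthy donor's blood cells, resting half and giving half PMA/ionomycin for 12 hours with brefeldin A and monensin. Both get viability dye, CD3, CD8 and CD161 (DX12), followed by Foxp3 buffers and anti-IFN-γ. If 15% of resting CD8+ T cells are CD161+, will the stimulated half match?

You're assuming that cells stay equally detectable once provoked. Whenever responding costs a cell its signal, responders are underrepresented. Macrophages that burst during inflammation, for example, stop contributing to a well's oxidant reading and so mask their own response.

Your cells needn't die to disappear from the gate. PMA/ionomycin depletes surface CD161, apparently by driving it inside. Expect less than 15%, by an uncertain margin, which could easily be mistaken for death of the subset.

DX12 still works after your buffers, so move it to the intracellular step in both halves. Permeabilize, block Fc receptors, and incubate it with anti-IFN-γ for 30 minutes at 4°C. The stimulated frequency should then lie closer to the resting one, though it may not reach it.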